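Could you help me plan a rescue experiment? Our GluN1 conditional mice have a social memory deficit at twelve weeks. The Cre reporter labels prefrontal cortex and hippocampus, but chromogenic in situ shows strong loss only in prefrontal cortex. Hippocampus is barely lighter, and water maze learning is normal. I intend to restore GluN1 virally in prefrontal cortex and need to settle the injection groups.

Hold off on the groups until you know how many hippocampal neurons still have NMDA currents. With Cre active there, a barely lighter stain could conceal loss in about half of them. Chromogenic signal is not proportional to the number of expressing cells, and the remainder might manage the maze. A failed prefrontal rescue would then be hard to interpret.

First, patch cells in each relevant hippocampal subfield from several twelve-week-old mutants and floxed littermates. Sample superficial and deep prefrontal layers too, since they can differ sharply.

Hold near −77 mV in magnesium-free solution containing GABA blockers and 15 µM glycine. Once you see clear spontaneous events, apply 20 µM NBQX. Call cells with only fast, NBQX-sensitive events negative. Call them positive if slow events survive until you add 50 µM D-AP5, as should happen in virtually all controls.

Then calculate each region's negative fraction, with a binomial interval that accounts for cells sharing a mouse. If hippocampal loss is substantial, include prefrontal, hippocampal and combined rescue groups, each with control virus.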